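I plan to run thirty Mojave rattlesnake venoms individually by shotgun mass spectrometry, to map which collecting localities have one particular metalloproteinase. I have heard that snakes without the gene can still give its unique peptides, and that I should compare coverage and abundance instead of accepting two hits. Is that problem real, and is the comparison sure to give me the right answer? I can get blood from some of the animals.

Yes, it is real: for one venom metalloproteinase at least, gene-negative samples pass the two-peptide rule. Clear positives have almost full coverage and far higher counts. The comparison is a sensible default, but very low expression can look like absence.

Score coverage over sequence unique to your target and detected in some sample, then compare counts of identical peptides across venoms. Call patchy, trace results probably absent. Mixed tandem mass tag batches defeat coverage, requiring intensities against same-batch negatives and independent confirmation. Keep your individual runs, and sequence blood DNA from representative positives and negatives.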